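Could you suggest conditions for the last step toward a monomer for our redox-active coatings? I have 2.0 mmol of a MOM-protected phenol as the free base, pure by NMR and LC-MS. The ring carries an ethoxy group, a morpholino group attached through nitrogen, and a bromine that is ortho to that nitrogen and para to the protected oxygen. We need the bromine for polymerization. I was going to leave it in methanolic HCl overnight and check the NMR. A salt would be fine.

Replace the HCl with HBr generated from acetyl bromide in methanol. Your ring is so electron-rich that acid may protonate the carbon bearing bromine and let halide carry the bromine off. Chloride then creates a chlorinating mixture, leaving debrominated and chlorinated monomer. Bromide gives Br₂, which can restore your compound.

Dissolve the 2.0 mmol in 20 mL of dry methanol and cool to −60 °C. Add 0.60 mL of acetyl bromide, about 4 equivalents, slowly because the reaction is exothermic. Stir cold for 30 minutes and at room temperature for about 12 hours. Confirm conversion, then evaporate under vacuum to obtain the hydrobromide without aqueous workup. Keep out chloride salts and electron-rich scavengers.

Your NMR could miss the aryl chloride, whose splitting pattern matches the product's. Use LC-MS, looking 44 units below the ⁷⁹Br ion for a 3:1 pair and 78 below for the halogen-free compound. Determine bromide content before calculating monomer charges.

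This advice rests on narrow evidence and a proposed mechanism, so try a small portion first.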